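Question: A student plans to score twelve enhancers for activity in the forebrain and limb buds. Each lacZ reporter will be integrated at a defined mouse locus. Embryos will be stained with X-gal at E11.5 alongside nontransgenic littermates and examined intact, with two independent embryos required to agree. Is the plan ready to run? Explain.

Model answer: Organs will be judged from the outside, which can mislead when a tissue's own colour obscures the stain or an adjacent structure gets the credit. This is the probable reason that liver activity can be missed at this stage, since the liver is rich in blood and lies directly beneath the heart. Calling it inactive requires sections, prepared without xylene to preserve the stain.

This student, however, is scoring forebrain and limb buds. Both are pale and in plain view, and whole-mount inspection is the standard way to assess them. Two concordant embryos also meet the convention for targeted integration. The plan is ready: photograph and score the intact embryos, then report positive/scorable counts and the examination method.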